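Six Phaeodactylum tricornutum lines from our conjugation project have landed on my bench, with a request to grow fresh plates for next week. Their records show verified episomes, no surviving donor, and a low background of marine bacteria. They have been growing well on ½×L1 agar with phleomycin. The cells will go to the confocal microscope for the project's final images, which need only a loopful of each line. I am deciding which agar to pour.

Would plain agar cost me anything? It would if these cells were about to be mated, because prior growth with 5% LB gives roughly twice the diatoms and twice the exconjugants per cell, and a low bacterial background would not deter me. But these lines already have their episomes and are headed for imaging. There is no transfer left to improve, and an ordinary plate easily provides a loopful. I will restreak on the usual ½×L1 with phleomycin and grow them at 18°C under lights.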